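Take the magnesium out of a buffer, and cultured intestinal glands may soon be floating, probably because their adhesion proteins need it. A gut cell line tolerates the same buffer, so it gives you no warning. Glands lost during washing then look like a weak hormone signal.

A fresh molybdenum disulfide coating can also float away, from a filtration membrane that was never dried, probably for lack of close contact. You might blame the fading on oxidation. Both attachments survive preparation and then fail under later conditions, and the loss invites the wrong explanation.

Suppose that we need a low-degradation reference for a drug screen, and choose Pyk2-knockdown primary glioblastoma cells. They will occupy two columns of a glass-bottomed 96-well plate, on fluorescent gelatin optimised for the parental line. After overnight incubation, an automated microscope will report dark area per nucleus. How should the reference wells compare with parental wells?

We are again trusting an attachment outside the conditions that it was tested in, where it may give way. Gelatin is the layer at risk, and parental cells offer the same false comfort as the gut cell line. If the reference cells strip the glass, they could score as high as parental cells or higher, distorting every drug effect scaled against them.

In some primary glioblastoma lines, Pyk2 knockdown does cause folding and tearing, probably by increasing tension. Since cells supply the force, changing the wash buffer is no answer. Run a pilot plate and inspect both groups' raw images blind. Score sharp holes with bright, gathered edges as tears, and mask them and the folds before estimating background or thresholding. If tearing dominates, try shorter incubation or stronger crosslinking in every well, and inspect again.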